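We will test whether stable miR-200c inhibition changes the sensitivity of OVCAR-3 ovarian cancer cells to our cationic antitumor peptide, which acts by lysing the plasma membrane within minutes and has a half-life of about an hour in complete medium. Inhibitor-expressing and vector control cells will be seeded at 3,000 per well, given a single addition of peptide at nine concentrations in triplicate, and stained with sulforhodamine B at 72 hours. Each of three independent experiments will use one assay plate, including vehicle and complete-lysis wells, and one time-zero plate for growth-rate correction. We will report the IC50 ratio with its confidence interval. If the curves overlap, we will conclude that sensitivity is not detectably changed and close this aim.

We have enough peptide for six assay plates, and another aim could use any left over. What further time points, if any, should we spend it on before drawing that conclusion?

A peptide that lyses cells within minutes and has a half-life of an hour should finish nearly all its killing in the first few hours. The 72-hour stain therefore measures the descendants of cells that survived a brief pulse, and the question for review is whether three days of regrowth could erase a real difference between the lines.

That could happen if the vehicle wells became confluent and allowed the treated wells to catch up. However, OVCAR-3 cells double roughly every one and a half to two days, so 3,000 cells should become about 8,000 to 12,000, which leaves room in a standard 96-well plate. While survivors and untreated cells grow at similar rates, a well that lost half its cells on the first day will still give about half the vehicle signal at the end.

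Inhibiting miR-200c might also change proliferation, but comparing each line with its own vehicle wells cancels a difference in baseline growth, and the time-zero plate will reveal one. Survivors might recover at different speeds in the two lines, although to produce overlapping curves this would have to offset a difference in killing across the whole responsive range. I consider that unlikely.

An early plate would thus be expected to measure the same surviving fraction with fewer cells, and with a greater risk of staining protein from lysed cells that remain attached. A later plate would add crowding long after the peptide has gone. Neither is likely to change the decision on this aim.

My one precaution concerns the analysis. Growth-rate metrics that assume continuous drug action can make the same initial kill look different in lines that divide at different speeds. The IC50 ratio should therefore come from curves scaled between the vehicle and complete-lysis wells, with the time-zero plate used to document growth.

I am fairly confident that no further time points are needed. Run the three experiments as planned, close the aim if the curves overlap, and give the remaining three plates' worth of peptide to the other aim.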